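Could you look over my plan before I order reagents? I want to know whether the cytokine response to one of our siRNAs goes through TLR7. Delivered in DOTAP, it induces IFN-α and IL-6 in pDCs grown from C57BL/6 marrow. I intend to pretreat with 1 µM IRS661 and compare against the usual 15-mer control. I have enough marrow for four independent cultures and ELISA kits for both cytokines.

Change the control before you order. Although described as inactive, that 15-mer can make mouse pDCs secrete IL-6 and IFN-α at 1 µM with no agonist present. It can also add to agonist-driven IL-6, which would make IRS661 look more effective than it is. Agonist-driven IFN-α may barely move, so that readout alone cannot clear it.

1. Order a fully phosphorothioated 20-mer scramble with the base composition of IRS661. It should lack the 5′ inhibitory motif, and the shuffling should create no CpG dinucleotides or guanine runs. Choose a previously tested scramble, or screen two.

2. Use scramble and antagonist at 1 µM each. Validate again if you later increase the dose.

3. Set up nine conditions per culture by testing vehicle, scramble and IRS661 in medium, in DOTAP alone and with complexed siRNA. Keep the wells without siRNA even if cells are scarce, because they expose stimulation by the oligo itself.

4. Run both ELISAs on all nine conditions.

5. Accept the scramble only if both cytokines stay at baseline without siRNA and match vehicle with it. Across your four cultures, the stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the inhibition you hope to detect. Replace a scramble that stimulates. If it inhibits, titrate it down, keeping IRS661 equimolar.

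6. Calculate inhibition as 1 − (A − B)/(V − B), where A is siRNA with IRS661, V is siRNA with vehicle and B is unstimulated vehicle. Repeat with the stimulated scramble value in place of V. If the answers disagree, the control is influencing your conclusion.

The evidence against the 15-mer comes from a single laboratory, and the mechanism is unknown. Support for scrambles is also limited, so let your own plates decide whether yours is inert.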